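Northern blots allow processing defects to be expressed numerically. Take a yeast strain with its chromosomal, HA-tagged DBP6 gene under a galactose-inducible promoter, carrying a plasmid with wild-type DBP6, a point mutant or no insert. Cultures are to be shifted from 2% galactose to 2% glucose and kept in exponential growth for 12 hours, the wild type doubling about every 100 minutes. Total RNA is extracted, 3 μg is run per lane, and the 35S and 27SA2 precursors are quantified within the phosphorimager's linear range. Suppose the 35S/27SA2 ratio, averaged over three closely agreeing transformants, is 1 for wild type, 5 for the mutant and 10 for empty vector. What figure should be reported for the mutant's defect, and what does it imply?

Glucose represses the chromosomal DBP6 copy, and the existing protein is degraded or diluted by growth, leaving the cells dependent on the plasmid. The 35S precursor gives rise to 27SA2 through the early cleavages at A0, A1 and A2, so a delay in these steps raises the 35S/27SA2 ratio. Because both bands come from one lane, loading differences cancel.

Could leftover or leakily expressed Dbp6 be hiding the defect? Twelve hours is about seven wild-type doublings, enough for roughly 150-fold dilution, though less in cultures that slow as Dbp6 runs out. The empty vector provides the direct check. It has the same starting supply and the same promoter, yet its ratio rises tenfold. Whatever Dbp6 remains is plainly too little to maintain normal processing, and the mutant sits well within the range the assay resolves.

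The figure to report is therefore a fivefold increase in 35S/27SA2 over wild type (5/1), alongside the tenfold increase for empty vector and the spread among the three transformants.

This implies a substantial but partial loss of function. Early processing is delayed in the mutant, but less severely than with no plasmid-borne Dbp6, so the mutant protein retains some ability to support ribosome assembly. The ratio need not scale linearly with Dbp6 activity, so a value of 5 against 10 should not be translated into “50% active”.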